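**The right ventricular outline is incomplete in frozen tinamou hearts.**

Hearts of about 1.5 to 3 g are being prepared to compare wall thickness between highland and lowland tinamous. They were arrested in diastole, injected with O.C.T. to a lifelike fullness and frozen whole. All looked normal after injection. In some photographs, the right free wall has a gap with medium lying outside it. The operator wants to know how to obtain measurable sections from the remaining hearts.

Reduce the fill in each ventricle to half the predicted stroke volume. The amount in millilitres is 0.0875 × M^1.05, where M is heart mass in grams. This comes to about 0.13 mL at 1.5 g and 0.28 mL at 3 g. Draw back the surplus from any heart that is filled but still unfrozen.

A gap with escaped medium suggests that the wall burst during freezing. O.C.T. is mostly water and probably expands while the muscle is losing its ability to yield. An end-diastolic fill is around three times the working amount, and dropping to one full stroke volume can still cause rupture. Aim simply for clearly outlined chambers.

Confirm the correction by freezing and cutting spare hearts, because one half is a practical starting point that has not been optimized. If gaps persist, go lower. If cavities cave in, check whether medium has leaked before injecting more.

Leave torn specimens out of the analysis, and compare only highland and lowland hearts prepared at the same fraction. Their standardized thicknesses may differ from end-diastolic values in living birds.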